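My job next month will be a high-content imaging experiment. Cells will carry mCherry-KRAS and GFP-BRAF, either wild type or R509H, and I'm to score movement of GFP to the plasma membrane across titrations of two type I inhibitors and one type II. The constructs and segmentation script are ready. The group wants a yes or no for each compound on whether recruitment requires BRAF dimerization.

I could just compare the images, but a cell with cytosolic GFP looks the same whether BRAF failed to dimerize or bound too little drug. Purified R509H kinase domain binds representative type I inhibitors around four to seven times more weakly. That hasn't been established for full-length protein in cells, yet it is reason enough to check mine. Type II compounds can bind normally and still dimerize the mutant, so continued recruitment could fool me too.

Binding comes first, for every compound on both proteins. I'll make up 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35. Wells get 50 nM His-tagged kinase domain, 2 nM europium anti-His antibody, 60 nM Alexa Fluor 647 ATP-site tracer and an inhibitor series. After an hour at room temperature, I'll read time-resolved FRET as the 665/615 nm ratio with 340 nm excitation.

I'll take off the antibody-plus-tracer blank, scale to vehicle and fit four-parameter curves. An IC50 close to 50 nM could conceal a difference, so that would mean rerunning with less protein. I also need each protein's tracer Kd, which gives Ki = IC50 / (1 + [tracer]/Kd) when depletion is small.

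Then I need to see the dimers disappear. I'll run BRET between membrane-targeted kinase domains, wild type and mutant, with two hours of drug at 37 °C, and image recruitment at those same doses.

Where affinity is reduced, my first attempt will be doses that I can confirm saturate both proteins in cells. After that I'll switch compound or mutant. Where dimers survive, the images can't decide the question.

For pairs with intact binding and no induced dimers, I'll report lost recruitment as supporting yes and retained recruitment as supporting no. For the rest, I'll hand over the curves and enter the requirement as unresolved.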